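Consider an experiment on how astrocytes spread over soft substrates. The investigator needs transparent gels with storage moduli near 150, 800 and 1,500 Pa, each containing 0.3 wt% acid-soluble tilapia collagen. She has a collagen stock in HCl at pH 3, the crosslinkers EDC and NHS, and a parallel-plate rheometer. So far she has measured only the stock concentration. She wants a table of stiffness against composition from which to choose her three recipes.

The values in such a table arise from chemical crosslinks, since fibril formation is suppressed when acidic collagen is gelled directly. How regularly they rise depends on the NHS:EDC molar ratio. The familiar ratios of 0.5–1 give a nonlinear response that is hard to interpolate, so fix the ratio at 0.1.

Prepare final EDC concentrations of 22, 50 and 100 mM, with 2.2, 5 and 10 mM NHS respectively. Expect roughly 150, 800 and 1,500 Pa. A series starting much lower wastes material, because even 10 mM EDC cannot form a stable gel. Above 100 mM, stiffness levels off without falling.

Dissolve the crosslinkers in water with NaCl, keeping salt constant across gels. Omit neutralizing buffer, which promotes cloudy fibrils. Mix with the collagen on ice, spin briefly in the cold, and pour 2 mL per 35 mm dish. Leave overnight at 25 °C, then give six 40-minute PBS washes.

These expectations rest on one laboratory's collagen. Measure your own gels at 37 °C after 24 hours, and interpolate between neighboring points.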